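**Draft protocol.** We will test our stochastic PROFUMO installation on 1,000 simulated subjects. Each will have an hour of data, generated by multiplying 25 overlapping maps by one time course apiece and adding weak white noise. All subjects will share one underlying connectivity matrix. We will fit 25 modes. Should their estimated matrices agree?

**Comments.** Sampling noise would be most people's worry, but an hour of clean data should keep it modest.

The protocol does impose a source count, and an inadequate count pushes unmodelled activity into other estimates. In large real cohorts, 25 modes give denser, far less consistent connectivity than 100–150, probably because distinct subcomponents must share a time course. There you would fit more modes and verify that they survived.

That explanation requires several signals within a network. Your generator gives each exactly one, so there are no subcomponents to merge. A working installation should produce good agreement.

1. Fit the 25 modes as drafted.
2. Pair them spatially with the generating maps.
3. Compute regularised partial correlations and apply z = atanh(r).
4. Compare the matrices between subjects and with the known truth, without adding larger fits.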